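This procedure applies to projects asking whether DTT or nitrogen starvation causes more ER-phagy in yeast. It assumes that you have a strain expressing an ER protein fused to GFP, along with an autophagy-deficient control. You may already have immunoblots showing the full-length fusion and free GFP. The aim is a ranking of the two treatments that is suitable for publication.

Base the ranking on readouts that need no proteolysis. DTT can inhibit GFP release inside the vacuole, potentially reversing the order on blots.

1. Divide cultures into untreated, 10 mM DTT and nitrogen-free arms. Match sampling times, starting at 12 hours, because the order may vary with time.
2. Blot to test autophagy-dependent processing, using free GFP / (free GFP + full-length protein). Extra reporters and null controls cannot reveal the bias, since they also rely on cleavage. Do not demand Atg dependence from DTT-treated budding yeast.
3. Image the reporter with Cpy1-mCherry marking the vacuole lumen, because uncleaved GFP still fluoresces. Delivery is background-corrected vacuolar signal / whole-cell signal, minus the untreated value. Treat this as an unvalidated estimate affected by vacuolar pH.
4. For fission yeast macroautophagy only, trap autophagosomes using fusion-defective *fsc1Δ*. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. Following one selection rule, score more than 50 cells per arm for autophagosomes enclosing a membrane ring. Report these double rings per cell, because totals include bulk autophagy. Their ER identity rests on morphology.
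5. Repeat in *fsc1Δ yep1Δ* to check specificity. Count ordinary autophagosomes too, because labs disagree about whether this deletion also reduces them. Loss of double rings supports specificity only when ordinary ones persist under the same treatment.
6. Rank fission yeast treatments by capture and delivery. Rank budding yeast treatments by delivery, using fluorescence or electron microscopy, because DTT-induced whorls enter its vacuole without autophagosomes.
7. Report processing separately, as no correction factor is established. Greater capture or delivery with less cleavage points to impaired degradation. Lower DTT cleavage alone leaves the ranking open.

Support for a reversal in fission yeast is limited and its cause is unproven, so compare readouts at your own dose and time. Blots remain suitable for comparing genotypes with similar vacuolar proteolysis under one treatment.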